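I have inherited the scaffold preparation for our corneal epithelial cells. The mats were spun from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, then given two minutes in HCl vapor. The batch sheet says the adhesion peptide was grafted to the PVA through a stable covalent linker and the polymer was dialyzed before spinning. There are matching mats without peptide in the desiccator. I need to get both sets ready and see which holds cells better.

My first question is whether washing could remove the peptide. That happens when a short peptide is simply stirred into this spinning mixture. Acid curing sets the fibers without securing the peptide, so a first wash in water or medium lets it drain away along with the adhesion benefit. Such mats need 12 hours in 1 M NaOH before any other liquid.

Our peptide, though, is already bonded to the polymer, and dialysis removed the unbound material. Once those chains are crosslinked, it stays with them. I have no reason to expose the peptide and linker to strong base, so I will wash as usual.

1. I will rinse both sets in sterile buffer to clear acid and residual glutaraldehyde, then change them through medium until the pH remains the same as fresh medium.
2. I will test an extract from spare pieces on cells. If it is toxic, I will quench leftover aldehyde with glycine, wash again and retest.
3. I will mount the mats in eight-well plates and give both sets our usual ultraviolet treatment.
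4. After equilibrating them in medium for 6 hours at 37 °C, I will add 50,000 cells in 500 µL to each well.
5. A few hours later, I will shake one plate at 50 rpm for 10 minutes and count the cells on the mats and in the liquid. The attached fraction is attached cells divided by the sum of attached and floating cells.
6. I will keep a second plate for two days to see whether the cells spread or aggregate.

The shaking matters because cells rest loosely even on bare PVA, which could hide a real difference. If the grafted mats perform poorly, I will look first at the graft density and at whether these cells recognize the peptide. The buffer rinses can start today.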